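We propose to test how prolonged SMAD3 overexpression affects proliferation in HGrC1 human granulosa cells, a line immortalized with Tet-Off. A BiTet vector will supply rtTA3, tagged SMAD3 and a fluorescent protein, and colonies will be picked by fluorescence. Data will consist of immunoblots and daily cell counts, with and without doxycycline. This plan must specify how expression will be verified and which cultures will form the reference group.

The host's Tet-Off immortalization means that untreated cultures cannot automatically be the reference. Fluorescence-picked BiTet clones of this line can express their transgene without added doxycycline despite encoding rtTA3. Residual tTA probably accounts for this, but enrichment of leaky integrants remains possible.

Before colony selection, we will pilot the vector for 48 hours with and without about 1 μg/mL doxycycline, using tetracycline-free serum. Tagged SMAD3 will be quantified against a loading control, with parental lysate defining background. Untreated levels will be reported separately from fold induction, since rescaling them to one would erase evidence of an active promoter. We will assume no direction for the drug's effect. Every clone will then undergo the same measurement before its growth data are examined.

Clones with a low baseline and strong induction will be analyzed against their own untreated cultures. Clones with a high baseline remain usable because our question concerns prolonged expression. We will treat those as constitutive and compare their growth with a fluorescent-protein-only line made under the same selection.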